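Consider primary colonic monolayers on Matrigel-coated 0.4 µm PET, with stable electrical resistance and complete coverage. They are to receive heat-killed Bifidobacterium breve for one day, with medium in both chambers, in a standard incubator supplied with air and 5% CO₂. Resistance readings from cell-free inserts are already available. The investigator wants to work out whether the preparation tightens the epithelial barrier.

Most people would keep these inserts and subtract the blank, which is correct here. Current crosses cells and support in series, so their resistances add. Resistance also varies inversely with area, giving barrier resistance = (measured − blank) × area.

This reflects junction tightness only while the sheet remains whole. An anaerobic air-liquid interface, especially with live bacteria, threatens that assumption and calls for collagen-filmed 8 µm PET. These cultures stay submerged and oxygenated, so the standard support suffices. Compare the corrected values between treated and vehicle wells.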